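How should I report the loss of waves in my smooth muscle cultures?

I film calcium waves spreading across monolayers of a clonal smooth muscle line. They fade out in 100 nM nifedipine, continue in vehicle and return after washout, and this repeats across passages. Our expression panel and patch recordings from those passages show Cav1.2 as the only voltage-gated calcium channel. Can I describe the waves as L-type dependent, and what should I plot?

Yes, that description fits your evidence.

A single dihydropyridine becomes hard to interpret when the preparation offers it several possible targets. In intact mouse renal pelvis, for instance, waves may withstand nicardipine yet disappear with isradipine. Relatively resistant Cav1.3 channels and unintended T-type inhibition are both candidate reasons, so people working on that tissue should titrate several drugs and include a selective T-type antagonist.

You have already established that your cells contain Cav1.2 alone. With no T-type current to inhibit and no Cav1.3 to escape, reversible suppression by a low nifedipine concentration can be taken at face value. You do not need a larger drug panel.

Count waves per minute over equal windows at baseline, during treatment and after washout. Average the fields from each independent culture, and plot those averages as connected points beside the vehicle values. Add a representative space-time image so that readers can see the spread stop and recover. In the legend, give the concentration, exposure time and number of cultures, and refer to your channel characterisation.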